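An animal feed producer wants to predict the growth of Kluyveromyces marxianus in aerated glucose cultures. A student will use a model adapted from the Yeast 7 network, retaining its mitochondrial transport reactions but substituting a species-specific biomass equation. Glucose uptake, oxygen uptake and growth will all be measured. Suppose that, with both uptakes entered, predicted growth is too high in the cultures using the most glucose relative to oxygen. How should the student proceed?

1. The usual response is to increase ATP maintenance. What does that miss?

It leaves unrealistic internal routes available. In aerobic Saccharomyces cerevisiae simulations with a standardized medium and the iFF708 biomass objective, Yeast 6, Yeast 7 and iAZ900 overpredict at high glucose-to-oxygen ratios despite both uptake constraints. A high-flux loop through mitochondrial aspartate transport is responsible, and the remedy there is to block that reaction first.

2. Does inheriting the reaction prove that this model has the same fault?

No. Yeast 5 contains it and correlates well with measured growth while it is open. A different species and biomass equation fall outside the conditions where the effect is established, so the student needs a direct test.

3. What test decides the matter?

Constrain both uptakes at the highest measured ratio and maximize growth. Set the counterpart of r_1117 to (0, 0), preserving the aspartate-glutamate exchanger, and maximize again. If nothing changes, look elsewhere for the excess. If growth falls toward the measurement, the reaction is implicated, so keep it closed.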